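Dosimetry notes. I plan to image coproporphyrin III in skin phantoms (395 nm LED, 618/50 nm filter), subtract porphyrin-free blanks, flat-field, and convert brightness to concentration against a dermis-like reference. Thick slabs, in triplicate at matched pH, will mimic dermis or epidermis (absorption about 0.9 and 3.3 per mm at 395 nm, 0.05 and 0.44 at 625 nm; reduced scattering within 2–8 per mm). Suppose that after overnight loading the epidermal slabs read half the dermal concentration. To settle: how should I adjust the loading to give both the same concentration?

The camera responds to porphyrin concentration weighted by how much violet light reaches each depth and how much red light escapes. Blank subtraction removes matrix fluorescence and filter leakage, and flat-fielding corrects uneven illumination, but neither restores light absorbed inside the slab.

The useful question is what would appear if there were no loading difference at all. Taking reduced scattering as 5 per mm, a rough diffusion estimate gives effective attenuation at 395 nm of 4 per mm for dermis and 9 for epidermis, with about 0.9 and 2.7 at 625 nm. Signal from a thick, uniform slab scales approximately with the inverse sum of the excitation and emission values, giving an epidermal to dermal ratio of 4.9/11.7, or about 0.4. Diffusion theory is crude at such high absorption, but simple competition for excitation photons gives a similar 0.9/3.3, or about 0.3. Equally loaded epidermal slabs should therefore look roughly two to four times dimmer, depending on scattering. That is enough to explain the entire apparent deficit.

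The loading should not be adjusted on this reading. The epidermal slabs probably already contain as much porphyrin as the dermal ones, possibly more, and doubling their loading would overshoot. Each phantom type needs its own calibration curve, made by casting known coproporphyrin concentrations into that matrix. Alternatively, porphyrin can be extracted from weighed surface slices and measured in dilute solution with a spike recovery check. Only a difference that survives this measurement justifies changing the loading.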